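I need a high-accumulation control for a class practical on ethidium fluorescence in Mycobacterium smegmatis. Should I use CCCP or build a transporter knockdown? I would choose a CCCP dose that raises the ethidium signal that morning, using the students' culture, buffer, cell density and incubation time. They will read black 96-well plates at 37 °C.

Choosing an inhibitor in one assay for use in another can cause trouble when the substrate or conditions change along the way. In M. abscessus, for instance, CCCP can raise ethidium yet leave linezolid flat, despite genetic evidence for a pump from a proton-driven family. The cause is unsettled, and investigating that drug's export calls for knockdowns.

Your plan involves no such leap. You will choose the dose with the very molecule, cells and conditions that the class will use, so the morning's test directly demonstrates the response you need. Use CCCP at that dose, with the usual solvent-only wells beside it.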